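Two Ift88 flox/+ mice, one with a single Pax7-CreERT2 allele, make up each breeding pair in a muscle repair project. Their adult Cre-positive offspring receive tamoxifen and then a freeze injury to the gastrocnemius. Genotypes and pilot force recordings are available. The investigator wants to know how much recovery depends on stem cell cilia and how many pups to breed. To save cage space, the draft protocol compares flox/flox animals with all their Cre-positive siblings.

Restrict the control group to Cre-positive, tamoxifen-treated +/+ littermates, and analyze flox/+ animals separately. The reason follows from what the cross produces.

Offspring are +/+, flox/+ and flox/flox in a 1:2:1 ratio. After recombination, their stem cells hold two, one and zero working copies. One copy can be insufficient for normal ciliation and regeneration, so write their mean recoveries as W, W − hD and W − D, where D is the full deficit and h is the heterozygote's fraction of it.

A control group containing a proportion p of heterozygotes has the mean (1 − p)W + p(W − hD) = W − phD. Subtracting the knockout mean leaves D(1 − ph). The draft protocol sets p at 2/3.

For 80% power at 5% significance, group size is n ≈ 16(SD/difference)². Dilution thus multiplies n by 1/(1 − ph)², which is 2.25 if h is one half. The extra siblings may not compensate. Tripling the controls cuts the standard error by only about 18%, and the effect shrinks by more than that once h passes roughly 0.3.

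To obtain D and SD, use pilot tetanic force on days 7 and 14, divided by each mouse's preinjury value, and compare +/+ with flox/flox. Each of these genotypes occurs together with Cre with probability 1/4 × 1/2, so about 8n pups are needed.

Rearranging the three means gives h = (control − heterozygote)/(control − knockout). Measure it, because the supporting evidence is limited and does not establish the same behavior for other genes or cell types. Alongside force, examine about 20 uninjured fibers from each of at least four mice per genotype. In PAX7-positive cells, require a detyrosinated tubulin shaft, as FOP marks the base regardless. Classify cilia as absent, below 1 µm or longer, and compare percentages by mouse. Failure to reach significance does not show that h is zero, so the groups stay separate.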